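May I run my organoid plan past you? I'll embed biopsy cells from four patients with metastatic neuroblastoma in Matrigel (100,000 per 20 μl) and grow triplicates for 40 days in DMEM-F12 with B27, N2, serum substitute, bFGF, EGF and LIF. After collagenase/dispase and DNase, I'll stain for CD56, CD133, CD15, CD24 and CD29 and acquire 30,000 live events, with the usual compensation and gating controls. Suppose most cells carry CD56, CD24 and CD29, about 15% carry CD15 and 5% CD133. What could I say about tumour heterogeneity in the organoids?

Flow cytometry reads surface markers cell by cell, so it can distinguish a uniform population from a mixture, although dissociation loses each cell's position. CD56 and CD24 fit a neuroblastic identity, CD29 is a broadly expressed integrin, and CD15 and CD133 are associated with neural stem or progenitor states.

Could digestion create apparent subsets by stripping epitopes? Dispase can trim some surface proteins, but this is a fairly gentle treatment, shared by all the cells, and three markers surviving on most of them argues against wholesale stripping. It might nudge the percentages, but is unlikely to create the pattern. Numbers are ample too, with about 1,500 CD133-positive and 4,500 CD15-positive events per sample.

You could therefore say that after 40 days the organoids are phenotypically heterogeneous, with a dominant neuroblastoma-like population and smaller subsets bearing progenitor-associated markers. Plot CD15 against CD133 to see whether those subsets overlap, and report each patient's triplicates separately to show how consistent the mixture is across the four tumours.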